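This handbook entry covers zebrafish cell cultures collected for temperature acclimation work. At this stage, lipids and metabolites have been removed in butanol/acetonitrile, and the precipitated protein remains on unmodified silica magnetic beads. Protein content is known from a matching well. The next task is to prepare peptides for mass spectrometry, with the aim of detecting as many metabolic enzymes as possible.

Cleavage statistics describe only recovered peptides, so a digest can score beautifully while leaving much protein on the beads.

1. Shake the beads with heat-stable rapid trypsin in its buffer (1:25 enzyme:protein, 60 °C, one hour). Standard trypsin overnight at room temperature sacrifices around a fifth of identifications.
2. Judge preparations by proteins and peptides identified, because the overnight digest may have both the fewest missed cleavages and the shortest protein list.
3. Confirm the advantage at equal protein input for each new culture, since support across cell types is lacking.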